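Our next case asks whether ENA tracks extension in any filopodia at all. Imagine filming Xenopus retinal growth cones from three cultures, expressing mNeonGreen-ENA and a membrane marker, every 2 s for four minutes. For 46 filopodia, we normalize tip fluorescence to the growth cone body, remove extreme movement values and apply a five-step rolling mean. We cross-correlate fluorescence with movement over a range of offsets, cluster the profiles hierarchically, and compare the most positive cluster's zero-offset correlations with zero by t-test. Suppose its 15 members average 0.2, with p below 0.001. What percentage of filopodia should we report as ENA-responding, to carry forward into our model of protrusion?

We should report no percentage yet, although 15 of 46 tempts us to say 33%. We selected those filopodia for their positive correlations, so testing them against zero is circular. Each trace has about 120 frames, and smoothing leaves roughly 25 to 35 independent values. Chance correlations would then scatter with a standard deviation near 0.2, and the top third would average about 0.2, just as ours do. We should instead shuffle the traces in blocks, or pair fluorescence with movement from other filopodia, and repeat the whole analysis, including clustering, many times. Only if our real cluster outperforms those chance clusters should we estimate a responding fraction for the model.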